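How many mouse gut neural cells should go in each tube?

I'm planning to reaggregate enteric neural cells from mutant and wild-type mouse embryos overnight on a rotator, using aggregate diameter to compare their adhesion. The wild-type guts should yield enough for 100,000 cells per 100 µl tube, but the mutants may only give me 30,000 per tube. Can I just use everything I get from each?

Load both genotypes equally, or a difference caused by starting density could pass for a phenotype. In embryonic quail enteric neural cells rotated for 18 hours, diameter holds roughly steady at 0.17–0.5 million cells/ml, but aggregates are smaller and far more numerous at 0.67–1.0 million. That isn't established for mouse cells, but your tubes would sit at 0.3 and 1.0 million, so allow for it.

If you want to use the heavier loading, first split one wild-type preparation into three tubes at each density. At your endpoint, add a live/dead stain and image each entire sample. Count and size the compact aggregates, and tally loose clusters and free cells separately. If size, viability and the unincorporated fraction agree, either density will do. If only size drops, dilute for this comparison. Dilute also if a greater share of cells dies or stays unincorporated. This tells you whether density matters without identifying a cause.

Given your limited mutant supply, start both genotypes at 30,000 cells per 100 µl, with the same sorting criteria, speed and incubation time.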